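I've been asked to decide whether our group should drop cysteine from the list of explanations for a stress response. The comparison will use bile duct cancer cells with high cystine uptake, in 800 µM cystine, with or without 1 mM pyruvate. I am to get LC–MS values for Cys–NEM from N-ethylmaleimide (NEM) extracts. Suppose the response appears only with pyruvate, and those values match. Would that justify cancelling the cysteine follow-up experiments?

Cancelling would assume that free cysteine is unchanged, and I would only have measured chemically available cysteine. Pyruvate binds cysteine in these cells as 2MTDC, which NEM extraction depletes. Matching values may therefore hide a smaller free pool.

I can't equalize pyruvate, since it is the treatment. I'll keep the NEM wells and request parallel ones, each extracted in 500 µL of plain 80% methanol, for 2MTDC and triose phosphates.

The decision rests mostly on how much is bound. I'll take a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents, then use it to estimate NEM-labile 2MTDC as a share of Cys–NEM in each condition.

I expect the irreversible conjugates 1DC and 3GC to fall. That probably reflects less free cysteine, but drained triose phosphates could do it too. I'll count them as support only if triose phosphates and export into spent medium are steady.

If the bound share is small, I'll trust the usual assay and lower cysteine's priority. If it is substantial and differs, I'll report 2MTDC separately and keep the follow-up.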